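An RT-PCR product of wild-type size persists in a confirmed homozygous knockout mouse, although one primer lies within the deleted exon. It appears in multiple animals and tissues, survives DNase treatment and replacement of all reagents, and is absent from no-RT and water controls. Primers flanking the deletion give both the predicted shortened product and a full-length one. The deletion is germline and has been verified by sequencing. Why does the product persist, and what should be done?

The best bet is a transcribed retrocopy, a spliced mRNA reinserted as DNA elsewhere in the genome. Your controls point to real RNA, and sequencing across the deletion proves the exon has left that position, but not that it is absent altogether. There are three main possibilities.

1. A retrocopy (processed pseudogene) or close paralog may match your primers. A recent retrocopy explains both products especially well, because it survives the knockout and retains the primer sites and exon junctions. It gives the full-length band while the targeted allele gives the short one. The fix is to place primer 3' ends on bases unique to the real gene.
2. The exon may have been retained during editing, through reinsertion or duplication of the locus. This is well recognized with CRISPR and can escape junction genotyping. An unlinked copy can be bred out, whereas a linked one usually calls for another founder line.
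3. The full-length band may be an unrelated product or a PCR artifact. This is less likely with two primer pairs agreeing, and redesigning them should remove it.

First, search the mouse genome with the spliced mRNA for intronless matches, including within other genes' introns. Check alternative assemblies, since the reference can miss copies. Then gel-purify and Sanger sequence the full-length flanking product from a knockout, alongside the wild-type product. Sequence several clones or use amplicon sequencing if the trace is mixed, because one band can contain several copies. Consistent differences matching another locus identify a retrocopy or paralog. A perfect match to your gene favors a retained exon or contaminating wild-type RNA, although a very recent retrocopy could also be identical.

If a restriction site is unique to the real gene, digest products from both genotypes, including pure parental product to confirm complete cutting. A true knockout loses the parental fragments while the copy's band stays uncut.

Next, run genomic PCR with both primers inside the deleted exon, and measure its copy number by digital PCR in wild types, heterozygotes and knockouts. A clean deletion of a unique exon gives two, one and zero copies. Also try intron-spanning RT-PCR primers on genomic DNA from the parental strain, where a cDNA-sized product suggests a preexisting retrocopy. If an extra copy remains unexplained, use long-read sequencing to locate it.

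Until this is settled, hold off on calling the line a null. Quantify the residual transcript by qPCR, since endpoint PCR can make a trace look substantial, and check for protein with a validated antibody. Intact message from your gene producing protein means the knockout is incomplete, while a retrocopy transcript generally leaves it usable. Check the copy's reading frame, though. If intact, it may or may not make a functional protein, and your antibody might not distinguish the two.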